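Picture a thin ring of mouse liver cells, stained for the enzyme that makes carbon tetrachloride harmful. You'd predict damage there. Yet mice lacking Wnt secretion from their vessel lining keep that ring and can escape detectable injury, possibly because it activates too little.

Now picture algae after months in darkness. Their resting fluorescence can look healthy, but turn on the light and you may find no photosynthetic electron flow. Both times, we've seen the machinery and assumed it delivers.

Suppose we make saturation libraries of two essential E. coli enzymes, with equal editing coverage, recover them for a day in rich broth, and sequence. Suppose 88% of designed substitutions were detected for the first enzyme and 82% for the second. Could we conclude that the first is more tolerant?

Again we'd be crediting function on evidence of existence, with reads as our stain and sustained growth as the light we never switched on. Defective variants hang on after editing, probably thanks to spare enzyme capacity, and they clear faster for some genes than others. Both figures are likely to be inflated, and those six points might reflect nothing but slower clearance.

So we couldn't conclude it yet. Grow both libraries for about 15 more generations, moving around 1,000 edited cells per variant at each transfer. Sequence at 5, 10 and 15, and plot the fraction missing. If either curve is still climbing, keep going. Compare the enzymes at the same generation, once both curves are flat.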